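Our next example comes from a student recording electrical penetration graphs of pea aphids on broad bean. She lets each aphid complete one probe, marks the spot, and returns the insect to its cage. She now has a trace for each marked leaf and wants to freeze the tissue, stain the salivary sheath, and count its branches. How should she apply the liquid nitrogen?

These tracks form when an aphid secretes saliva that gels around its advancing stylets and remains after they withdraw. Now, when would the direction of pouring matter? It matters when an aphid is still feeding, because the stream can knock it away and extract the stylets you hoped to locate. Then you would hang it underneath and pour on the opposite face. But her aphids are back in their cage, and the sheath is fixed inside the tissue. She can pour directly onto the marked spot and process it as usual.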